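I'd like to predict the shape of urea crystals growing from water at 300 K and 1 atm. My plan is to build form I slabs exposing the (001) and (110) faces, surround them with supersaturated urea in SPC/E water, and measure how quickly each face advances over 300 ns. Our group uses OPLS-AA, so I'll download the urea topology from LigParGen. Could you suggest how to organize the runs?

Change the topology first. LigParGen's urea is effectively a different force field from tabulated OPLS-AA. Its diffusion can nearly stop in supersaturated solution, which would undermine your growth rates. Form I can also turn amorphous at 300 K, though that rests on one case judged by eye. Plausible minimized cell lengths and cohesive energy won't rule it out.

Take complete parameter sets for tabulated OPLS-AA and GAFF-D3, the urea-optimized GAFF with RESP-D3 charges. Before cutting slabs, run bulk form I with each for about 10 ns at 300 K and 1 atm, scaling the axes independently. Watch the trajectory. The experimental packing should survive, with steady cell lengths near experiment and a equal to b on average.

Next, compare solution density and diffusion with measurements as near your working concentration as possible. Tabulated OPLS-AA gets solution density within about 5% but diffuses too quickly, and both models make the crystal too dense. Since growth depends on molecules reaching the surface, use GAFF-D3 for its better diffusion once it passes both checks.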